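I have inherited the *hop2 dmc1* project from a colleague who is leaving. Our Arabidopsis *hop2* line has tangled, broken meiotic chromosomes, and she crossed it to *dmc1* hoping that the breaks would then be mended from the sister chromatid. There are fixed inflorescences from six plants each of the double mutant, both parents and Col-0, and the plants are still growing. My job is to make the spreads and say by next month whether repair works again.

What would convince me? Ten neat univalents would resemble *dmc1*, but a broken chromatid can look whole while it lies against its sister. Centromeric cohesion persists until anaphase II, so even anaphase I could flatter the double mutant. These meiocytes finish both divisions despite damage, which lets me look after the sisters have parted.

I will therefore base the verdict on anaphase II to early telophase II, and keep spreading until I have at least 50 or so such cells per genotype, drawn from several plants. Metaphase II gets its own column because its sisters are still attached.

In all four genotypes I will count fragments and bridges per cell and grade severity. Otherwise one fragment and twenty would score alike, and I could miss partial repair. I will also score metaphase I and anaphase I separately for univalents, tangles, bridges and fragments. A seven-to-three split of whole chromosomes is ordinary without DMC1 and does not count as breakage.

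For each plant and stage, I will calculate fragmented cells divided by cells scored, then compare the double mutant with both parents, treating plants as replicates. If its fraction climbs between divisions more than that of *dmc1*, I will suspect hidden damage. Masking by cohesion is only the likely explanation, and unresolved chromatid links might also snap, so I must measure this gap in our own line.

The living plants will give me seeds per silique. Full rescue should come close to the poor yield of *dmc1*, whereas a lower, *hop2*-like yield would argue against it.

I will write "repair restored" only if late fragmentation stays near *dmc1* and I can show that breaks form, for example by staining for RAD51 foci. If only meiosis I improves, I will report a milder phenotype with defective repair, although some breaks may have healed. Removing RAD51 or XRCC3 as well would test whether any improvement requires recombination.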